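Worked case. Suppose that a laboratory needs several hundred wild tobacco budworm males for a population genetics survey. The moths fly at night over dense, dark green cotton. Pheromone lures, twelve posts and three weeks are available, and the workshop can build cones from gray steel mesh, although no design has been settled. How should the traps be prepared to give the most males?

The lure determines how these traps smell, but their appearance is still undecided. Nocturnal insects can see in very little light, and those approaching an odor may miss a source that merges with its background. Gray mesh against cotton could be such a source, leaving the survey short even when moths are plentiful.

In the related corn earworm, males appear to use brightness contrast along with pheromone, and white cheesecloth raises a wire trap's catch by a variable amount. Whether budworm responds likewise needs testing.

Build twelve cones and cover six in white cheesecloth of one weave and thickness, fastening cone and collector wraps separately and leaving the openings clear. Pair each with a bare cone, bait them identically, and exchange positions nightly. Compare each trap's fraction of its pair's catch, and wrap the remainder if the cloth consistently wins.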